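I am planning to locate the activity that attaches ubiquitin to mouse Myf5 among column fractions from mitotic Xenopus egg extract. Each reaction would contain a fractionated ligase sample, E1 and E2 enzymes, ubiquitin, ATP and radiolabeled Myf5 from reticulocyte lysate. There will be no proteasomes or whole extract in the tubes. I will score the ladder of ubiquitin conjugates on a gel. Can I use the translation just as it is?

Yes, use it untreated. Substrate preparation becomes a concern when you ask how completely whole mitotic Xenopus extract degrades Myf5. There, untreated reticulocyte translation reaches a stable, hyperphosphorylated form sooner and leaves more protein behind than phosphatase-treated translation does. Measuring the extent of that degradation calls for untreated, treated and mock-treated portions in parallel.

Your tubes contain fractionated ligase, and your readout is ubiquitin attachment, so there is no degradation endpoint to underestimate. In assays with this fractionated ligase, dephosphorylating Myf5 strongly reduces its ubiquitylation. Treating the substrate would weaken the very ladder you need to see and could make you discard an active fraction.

Prepare enough translation for the whole column and put an equal amount into every reaction. Keep the enzymes, ubiquitin, ATP and incubation time constant, and include your usual reaction with buffer in place of a fraction to define the background. Quantify the conjugates above the Myf5 bands, subtract that background, and pool the fractions that give the strongest ladders.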